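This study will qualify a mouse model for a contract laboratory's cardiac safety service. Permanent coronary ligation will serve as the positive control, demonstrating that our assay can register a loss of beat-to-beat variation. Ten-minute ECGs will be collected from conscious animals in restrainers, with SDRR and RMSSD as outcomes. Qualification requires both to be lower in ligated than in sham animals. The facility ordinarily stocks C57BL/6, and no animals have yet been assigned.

The positive control should be established in B6129SF1/J mice, a C57BL/6 × 129 F1 hybrid. Variability in restrained C57BL/6 is already near its floor, so a sound assay could fail qualification despite large infarcts. Hybrids begin some three to four times higher and can lose 60–80% of that variability.

Because findings across laboratories are mixed, strain selection will depend on a local pilot. Both backgrounds will undergo ten-minute recordings after our standard acclimatisation, and hybrid values must be severalfold greater. Recordings will be repeated ten minutes after intraperitoneal atropine (0.5 mg/kg) plus propranolol (1 mg/kg). Closure of the strain gap will confirm an autonomic origin. A lower RMSSD alone will not count, since blockade reduces it in either background.

Sample size will use the pilot spread and assume a more modest decline, as the effect against shams is uncertain. Ligation numbers will be roughly doubled to cover deaths. Groups will be compared on days 3, 7, 14 and 28, omitting day 1 because surgery and analgesia distort it.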